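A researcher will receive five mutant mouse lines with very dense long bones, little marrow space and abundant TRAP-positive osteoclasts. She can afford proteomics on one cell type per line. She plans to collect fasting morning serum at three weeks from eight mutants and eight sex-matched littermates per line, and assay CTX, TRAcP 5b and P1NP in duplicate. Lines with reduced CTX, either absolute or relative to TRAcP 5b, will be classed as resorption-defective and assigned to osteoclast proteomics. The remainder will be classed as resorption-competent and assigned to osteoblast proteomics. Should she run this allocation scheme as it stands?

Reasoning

Dense bones with little marrow space and plentiful osteoclasts make me think first of osteoclast-rich osteopetrosis, in which the cells form but resorb poorly. A serum test would need to be very good at excluding that before I let it redirect a line to osteoblasts.

Fasting, littermates and duplicates deal reasonably with feeding, age and assay noise. The ratio to TRAcP 5b also helps, since it can catch numerous weak osteoclasts that together produce normal CTX. A low result would therefore be believable. My difficulty is with calling everything else competent.

CTX earns its standing mainly from following turnover in adults whose collagen degradation machinery is intact. There, fragment release tracks the amount of bone removed. These are rapidly growing pups with abnormal amounts of skeletal tissue, and their mutations may alter the degradation machinery itself. If cathepsin K or its delivery is impaired, for example, other proteases can process collagen differently, and the mouse assay need not report those fragments as the human assay would. CTX could then be normal or high despite poor bone removal. Dividing by TRAcP 5b rescues the classification only if that marker rises disproportionately, which I cannot assume for five unknown mutations. P1NP will not settle it either, because nonresorbing osteoclasts can still stimulate formation.

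I cannot say which lines would be affected, but I think an unreduced CTX with this histology is at least as likely to be misleading as to indicate healthy osteoclasts. That error would spend a line's only proteomics run on the wrong cell.

She should not run the allocation as written. I would make osteoclasts the default and, before reassigning any line, test its spleen-derived osteoclasts on bone slices, measuring pit depth as well as area. Only normal excavation would persuade me to switch to osteoblasts.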